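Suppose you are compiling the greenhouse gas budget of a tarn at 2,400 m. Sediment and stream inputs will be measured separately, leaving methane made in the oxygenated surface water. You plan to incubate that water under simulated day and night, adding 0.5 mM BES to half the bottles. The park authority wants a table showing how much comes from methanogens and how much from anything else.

BES can move net methane production in either direction in such water. It inhibits methanogens, but about a third of incubations produce more methane with it, and no explanation has been confirmed.

**1. Why might control minus BES give the wrong table entry, and how would you check?**

Subtraction assumes that removing methanogen activity is the only effect. Stimulation could shrink the difference, erase it or make it negative.

Follow three treated and three untreated bottles for 96 hours, sampling at intervals of 6–24 hours, because a rise can follow a fall. Repeat on several dates, as the tarn may respond differently each time. Make the same comparison in dark bottles to find out whether light is required, and in 0.22 μm filtrate, where extra methane points to an abiotic process.

**2. What evidence would help identify the producers?**

The priority is mcrA and methanogen 16S rRNA, as both genes and transcripts. Take initial and final samples, because early expression can be lost during incubation. Markers do not measure a rate, so their value lies in whether they agree with the methane curves.

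For other producers, place dark and high-light (500 µmol m⁻² s⁻¹) treatments beside the BES bottles, and compare carbon isotopes and transcripts. More methane in bright light is inconclusive by itself, since light also restrains oxidation. A joint shift in methane, isotopes and transcripts relative to the control identifies a candidate.

**3. What should the park authority receive?**

Give the untreated rate as total net production. Where BES lowers it and markers are expressed, report support for a methanogen contribution. Where methane forms with markers absent throughout, say that the evidence favours other sources. Where the rate is unchanged despite expression, keep methanogens under consideration. Where BES raises production, do no subtraction and enter the methanogen share as undetermined.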